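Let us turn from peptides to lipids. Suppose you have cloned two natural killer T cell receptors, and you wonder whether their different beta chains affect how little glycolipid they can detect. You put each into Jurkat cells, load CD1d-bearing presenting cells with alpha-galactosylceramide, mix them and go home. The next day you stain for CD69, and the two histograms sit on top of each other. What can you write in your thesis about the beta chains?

You can write that both receptors respond, and little else. Imagine two buckets left under taps, one gushing and one trickling. Both are full by morning, and to tell the taps apart you must look while the buckets are filling. CD69 likewise approaches a plateau, which can hide a sensitivity difference of around an order of magnitude.

So stop your cultures at about 4 hours. Use lines matched for CD3 and ligand binding, offer a dilution series of lipid, and include vehicle and receptor-negative controls. Give each line 4 hours on anti-CD3 as well, to check that the cells themselves signal equally well. Then measure how bright the live Jurkats are, as well as how many are positive.

Now pick a response that both lines reach. The lipid dose the poorer receptor needs, divided by the dose the better one needs, is your answer.

Please remember that the four-hour figure rests on sparse evidence. For your lipid, try 2, 4, 6 and 20 hours, and work where the faster bucket has begun to fill but still has room.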